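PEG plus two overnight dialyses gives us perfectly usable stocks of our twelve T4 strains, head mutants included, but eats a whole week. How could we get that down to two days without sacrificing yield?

Keep the PEG and replace both dialyses with desalting columns, which take minutes and leave your proven concentration step alone.

On day one, grow and clarify the lysates, add your usual PEG and salt (typically 10% PEG 8000 and 0.5 to 1 M NaCl), and leave them cold overnight. On day two, pellet at 10,000 × g for 20 minutes, respin briefly to remove residual liquid, and soak each pellet in 2.5 mL of SM buffer for an hour or two. Clear by a short spin, load onto an equilibrated PD-10 column and elute with 3.5 mL. Use one column per strain and run all twelve together. Titers will be ready the next morning.

These columns remove salt well but PEG poorly. If residual PEG matters, extract with chloroform beforehand, for strains that tolerate it, or use three washes in 100 kDa centrifugal filters at about 2,000 × g, which also keeps stocks concentrated. For any strain lacking both gp24 (bypass) and Hoc, remove PEG on a gravity Sepharose 4B column instead. These mutants can lose infectivity in pumped hollow-fiber filtration, possibly from flow and pressure. Centrifugal filters are not known to be safer, so pilot either method on an aliquot. Avoid abrupt drops from very high salt, since T4 heads are sensitive to osmotic shock.

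Before switching, split wild type, your most fragile head mutant and any lacking both gp24 and Hoc between the old and new methods and compare total PFU. Any strain that suffers can go into a dialysis cassette with three two-hour changes, which still fits a long second day.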